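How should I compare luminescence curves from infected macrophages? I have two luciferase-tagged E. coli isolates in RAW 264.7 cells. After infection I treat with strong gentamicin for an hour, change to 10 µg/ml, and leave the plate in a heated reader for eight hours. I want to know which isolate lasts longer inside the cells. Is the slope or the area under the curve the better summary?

Best answer: Rerun without the maintenance gentamicin before using either. Macrophages take up aminoglycosides by pinocytosis, so over hours even a dose that barely kills in medium can suppress intracellular bacteria. The more sensitive isolate can dim faster despite coping equally well with macrophages.

After the short kill, wash three times and record in antibiotic-free medium. Your reader also sees extracellular bacteria, so plate supernatants from parallel wells after washing, midway and at the end. Compare curves once those counts prove small beside lysate counts per well.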